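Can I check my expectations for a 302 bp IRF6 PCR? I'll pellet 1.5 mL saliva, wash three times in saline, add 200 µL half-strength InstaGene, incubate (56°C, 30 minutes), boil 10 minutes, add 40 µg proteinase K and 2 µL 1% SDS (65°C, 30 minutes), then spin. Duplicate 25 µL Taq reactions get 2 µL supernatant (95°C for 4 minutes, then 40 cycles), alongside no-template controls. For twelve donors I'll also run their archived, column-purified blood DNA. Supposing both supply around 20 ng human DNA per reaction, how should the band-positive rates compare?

Twenty nanograms is roughly 6,000 copies of the target, which is ample for 302 bp over 40 cycles, so on template alone both sets should be nearly all positive. That leaves what comes along with the saliva DNA. The washes remove most soluble inhibitors, and the spin removes the resin. SDS is about 0.01% in the extract and under 0.001% in the reaction, which Taq tolerates.

The order of steps bothers me, though. The proteinase K goes in after the boil, and nothing afterwards reliably inactivates it. It works at 65°C, and it stays in the supernatant. Forty micrograms in about 200 µL means roughly 0.4 µg per reaction, far more than the mass of Taq present. Some will have digested itself during the incubation, especially with calcium chelated, but even a surviving fraction can attack the polymerase during setup and the first heating ramp. The 4 minutes at 95°C comes too late to prevent that, and extra cycles won't replace lost enzyme. Your no-template controls won't reveal it either.

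I'd move the boil to after the digestion, or add 10 minutes at 95–100°C before spinning. Spiking blood DNA with heated and unheated saliva extract would show how much it matters.

As written, expect blood to be positive in essentially all twelve and saliva to do worse, with weak or missing bands and possibly wholesale failure. With the protease inactivated, the rates should be similar.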